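A light-driven pump expressed in frog eggs can lose its entire current when a fluorescent protein is joined to its tail. Even a small tag can do it, possibly by obstructing the pump or its delivery to the surface. So I can't judge an addition harmless by its size.

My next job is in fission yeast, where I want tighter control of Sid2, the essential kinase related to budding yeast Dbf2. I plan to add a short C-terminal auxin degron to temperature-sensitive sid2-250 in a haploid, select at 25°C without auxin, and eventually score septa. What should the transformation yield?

I'd be extending the cell's only copy of an already impaired protein. Appendages can disturb normal contacts, and two tolerable handicaps can add up to an intolerable one. Where the pump loses current, Sid2 might lose enough activity to leave me no correct colonies, which I could misread as poor targeting.

That is only a suspicion, but it has a close precedent. Budding yeast dbf2-2 dbf20Δ cells die with either one or three C-terminal miniAID repeats, uninduced. Introducing the downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain alive, while galactose plus auxin still stops it.

I can't assume that bypass transfers. I'll tag sid2-250 in a heterozygous diploid and dissect at 25°C. If tagged spores die while untagged mutants grow, I'll need a known suppressor that doesn't mask septation, installed before tagging.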